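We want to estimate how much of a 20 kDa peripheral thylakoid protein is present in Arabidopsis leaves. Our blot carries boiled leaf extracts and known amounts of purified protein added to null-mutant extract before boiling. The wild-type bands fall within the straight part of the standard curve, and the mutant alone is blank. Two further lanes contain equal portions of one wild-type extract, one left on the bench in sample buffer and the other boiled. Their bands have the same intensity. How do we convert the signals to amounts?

An immunoblot reports only the protein that remains detectable after sample preparation. Write the background-corrected signal as S = k × f × m, where m is the target mass loaded, k is the response of transfer and detection, and f is the signal after boiling relative to that without heating.

For a membrane-associated protein, f can approach zero even when the protein is small, globular and soluble. How often this happens is unknown, which is why a first blot, or one lacking an expected band, needs both treatments of the same extract. Since those aliquots share k and m, their signal ratio gives f.

The two extra lanes supply exactly that ratio. They match, so f is about 1 and the expression reduces to S = k × m. The boiled samples can be used as they stand.

Fit standard signal against mass to obtain the slope k, then calculate m = S/k for each leaf sample. Divide by the total protein loaded, and report nanograms of target per microgram of leaf protein, with the variation among independent plants.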